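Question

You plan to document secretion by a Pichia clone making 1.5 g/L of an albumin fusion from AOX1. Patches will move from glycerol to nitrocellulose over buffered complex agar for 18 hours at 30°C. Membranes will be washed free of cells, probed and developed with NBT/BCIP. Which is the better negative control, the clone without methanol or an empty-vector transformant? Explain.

Model answer

Colour from the cells' own phosphatases is the familiar concern, but the wash addresses it.

More important, one control relies on inactivity where the other provides absence. Inactivated systems commonly retain some function, which abundance can magnify. The kinase Cdc5, for instance, still docks on chromosomes after its phosphate grip is mutated, possibly helped by its partner's many binding sites.

Here the remnant is probably expression released by leaving glycerol, magnified by high output, long capture and a saturable stain. Genuine product would be mistaken for background.

Though evidence is limited, a strong secretor can be as dark without methanol as with 1%. Visible dose dependence, around 0.05–0.2%, should be expected only of a weak one. I would therefore patch the empty-vector transformant beside the clone on every membrane, develop them together, and judge secretion by that contrast.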